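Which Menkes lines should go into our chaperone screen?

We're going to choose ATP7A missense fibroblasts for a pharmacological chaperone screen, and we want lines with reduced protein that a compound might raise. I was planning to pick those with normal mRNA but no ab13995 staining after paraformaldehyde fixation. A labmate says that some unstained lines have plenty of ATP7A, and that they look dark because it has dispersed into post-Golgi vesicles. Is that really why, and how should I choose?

That explanation is possible, but nobody has shown it. The protein could also be spread through the endoplasmic reticulum or, less likely, have its epitope masked.

The mismatch itself is real: expect normal Western bands in about a third of unstained missense lines. Normal mRNA won't identify them, so blot your candidates alongside healthy and ATP7A-deleted cells. Set aside those with normal bands as "protein present, location unresolved", since they have no shortage to correct. For weak or absent bands, sequence RT-PCR products across the mutated exon, and shortlist lines that splice as healthy cells do.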